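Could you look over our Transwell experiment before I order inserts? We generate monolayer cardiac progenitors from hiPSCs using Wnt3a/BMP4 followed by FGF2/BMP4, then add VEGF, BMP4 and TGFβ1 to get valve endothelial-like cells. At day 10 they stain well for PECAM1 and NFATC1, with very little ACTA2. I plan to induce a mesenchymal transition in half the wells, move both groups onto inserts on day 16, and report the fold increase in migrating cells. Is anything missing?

I would change how you make the cells, because your denominator is at risk. That cocktail can give convincing day-10 staining in cultures that go on to become mesenchymal without induction, probably through the action of BMP4 and TGFβ1. If your controls become migratory too, the fold increase shrinks.

Keep your progenitor stage. On day 4, seed 100,000 cells/cm² on Matrigel in E6 with 100 ng/mL VEGF-165 as the sole specification factor, adding 10 µM Y27632 for the first day. Feed on alternate days. From day 10, maintain that same VEGF dose in controls, and replace it with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in the induced group.

Reserve sister wells for the day you load the inserts, and compare both groups with day-10 samples. Count migration only if controls remain cobblestoned, retain PECAM1 and nuclear NFATC1, and show little rise in COL1A1, POSTN, CDH2 or TWIST1. This check matters because the recipe has thin support, and both outcomes and drift timing vary among laboratories.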